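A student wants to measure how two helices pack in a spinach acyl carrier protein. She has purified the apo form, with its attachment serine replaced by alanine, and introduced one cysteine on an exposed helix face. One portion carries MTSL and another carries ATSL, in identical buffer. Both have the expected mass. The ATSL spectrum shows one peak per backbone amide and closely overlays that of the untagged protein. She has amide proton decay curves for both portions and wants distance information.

Independent relaxation pathways add their rates. An amide proton in the reference therefore decays as I(t) = I(0)exp(−R₂t), while one near a nitroxide decays as I(t) = I(0)exp[−(R₂ + Γ₂)t]. Subtracting the fitted rates isolates the electron's contribution, Γ₂, provided both samples share the same underlying R₂. They must therefore sample the same conformations.

That condition can fail when the label rides on a flexible phosphopantetheine arm. There, ATSL can restrict the arm into two long-lived states and double peaks despite a single mass, so the reference should be the MTSL sample reduced with ascorbate.

This protein has no arm. Its label sits on an ordinary surface cysteine, and the single, essentially unshifted peaks support ATSL as a reference. The student can proceed as usual, fitting each curve and calculating

Γ₂ = R₂(MTSL) − R₂(ATSL).

The dipolar interaction falls as r⁻³ and relaxation depends on its square, so Γ₂ is proportional to ⟨r⁻⁶⟩. For amides a and b with similar correlation times, the effective distances from the label follow r(a)/r(b) = [Γ₂(b)/Γ₂(a)]^(1/6).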